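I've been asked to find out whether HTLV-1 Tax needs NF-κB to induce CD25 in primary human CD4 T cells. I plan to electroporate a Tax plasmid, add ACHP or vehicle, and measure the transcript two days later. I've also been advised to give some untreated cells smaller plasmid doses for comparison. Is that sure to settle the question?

No, it's an unproven control, though worth trying. Without it, I could mistake less Tax for NF-κB dependence. NF-κB stabilizes Tax in Jurkat cells, where ACHP lowers the protein despite nearly normal mRNA. Labs' results differ, and mine are primary cells, so I'll blot the cultures I harvest. If Tax holds steady under confirmed blockade, I'll interpret normally. If it drops, I'll plot induction against measured Tax across the untreated doses. I'll argue for an additional NF-κB role only if the ACHP sample sits well below that curve.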